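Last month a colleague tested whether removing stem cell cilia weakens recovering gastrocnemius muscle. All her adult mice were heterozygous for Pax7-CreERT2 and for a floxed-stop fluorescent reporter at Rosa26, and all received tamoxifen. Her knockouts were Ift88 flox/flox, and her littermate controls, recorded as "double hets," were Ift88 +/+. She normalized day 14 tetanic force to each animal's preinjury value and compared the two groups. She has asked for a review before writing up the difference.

Deleting one of the two Ift88 copies in adult muscle stem cells can be enough to reduce ciliation and regeneration. The evidence is modest, but it is reason to read the full genotype of any control described as a het. Trouble arises when tamoxifen-treated, Cre-positive Ift88 flox/+ mice enter the control group. The measured effect is then scaled by (1 − ph), with p their proportion among controls and h their fraction of the knockout deficit.

Her controls are Ift88 +/+. Their heterozygous loci are the Cre driver and the reporter, and recombining the reporter leaves both Ift88 copies intact. Thus p is zero, the multiplier is one, and none of the effect is lost this way. The knockouts carry the same driver and reporter and also received tamoxifen, so those influences are matched.

Her comparison is sound as it stands. She should keep every control, treat each mouse as one observation, and report the difference in mean normalized force with its confidence interval. No regrouping or correction is needed.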